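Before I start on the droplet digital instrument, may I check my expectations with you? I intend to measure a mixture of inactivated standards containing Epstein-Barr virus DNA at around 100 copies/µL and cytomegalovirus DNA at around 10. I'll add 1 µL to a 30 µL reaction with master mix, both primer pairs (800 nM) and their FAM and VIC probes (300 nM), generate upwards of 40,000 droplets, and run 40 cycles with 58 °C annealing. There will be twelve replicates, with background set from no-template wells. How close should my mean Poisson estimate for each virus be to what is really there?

Each reaction receives about 100 EBV copies and 10 CMV copies. Across 40,000 droplets, at most about 0.25% and 0.025% will be positive, so saturation is irrelevant and precision depends mainly on how many molecules are sampled.

Competition between the assays would matter if both targets often occupied the same droplet. Here, that should happen in only about 0.025 droplets per well. Both primer sets are present everywhere, but their interactions would have to push positive droplets below the endpoint threshold to lose counts. At these ordinary concentrations, with 40 cycles, that is unlikely.

Background matters more for CMV, since one false positive per well would add roughly 10%, compared with 1% for EBV. Clean assays usually give less than this, and the no-template wells will reveal it.

Twelve replicates sample about 1,200 EBV and 120 CMV molecules, giving relative standard errors of about 3% and 9%. Incomplete droplet recovery and pipetting 1 µL widen these slightly. Unread volume does not itself bias the concentration, because the calculation uses the fraction of droplets that are positive.

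Both means should therefore lie close to the truth, with no substantial duplex undercount. Rough 95% expectations are within 10% for EBV and 20 to 25% for CMV, or about 90 to 110 and 7.5 to 12.5 copies/µL after correcting for the thirtyfold dilution. Individual CMV wells will normally scatter by a third or so.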